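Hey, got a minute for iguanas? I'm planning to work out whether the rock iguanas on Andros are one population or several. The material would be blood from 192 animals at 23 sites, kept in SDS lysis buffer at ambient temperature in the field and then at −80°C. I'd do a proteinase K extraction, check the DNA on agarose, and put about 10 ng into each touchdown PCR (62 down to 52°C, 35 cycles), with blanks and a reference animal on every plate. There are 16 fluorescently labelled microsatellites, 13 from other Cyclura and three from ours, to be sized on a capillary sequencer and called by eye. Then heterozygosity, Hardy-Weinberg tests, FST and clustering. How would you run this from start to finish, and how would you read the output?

Microsatellite frequencies drift apart when groups rarely interbreed, and your markers should detect that well. Extract and amplify as planned, mixing sites across plates. Call alleles blind using fixed bins, and repeat about 10% to estimate error. Borrowed primers can miss alleles, so screen for nulls, then check heterozygosity, Hardy-Weinberg and linkage within sites. Heterozygote deficits at one locus suggest nulls, while deficits across loci after pooling suggest subdivision. With roughly eight animals per site, put confidence intervals on FST, then run replicated STRUCTURE analyses, including K = 1. FST near zero without clusters supports one population, stable geographic clusters support several, and smoothly increasing differentiation suggests isolation by distance.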